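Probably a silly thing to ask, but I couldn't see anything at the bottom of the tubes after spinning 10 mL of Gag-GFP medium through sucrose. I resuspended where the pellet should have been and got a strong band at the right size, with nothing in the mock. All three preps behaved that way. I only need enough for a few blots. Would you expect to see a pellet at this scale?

No, I wouldn't expect to see one. The VLPs from 10 mL of medium usually amount to a few micrograms of protein at most, which is invisible or just a faint, glassy film. A strong band at the right size in three preps, with a clean mock, says your prep is working. Large, obvious pellets at this scale are often mostly serum protein or cell debris.

For a few blots I'd stay with the same volume and method. A few habits make an invisible pellet easier to recover consistently:

- Mark the expected position before spinning. It will be at the bottom center in a swinging bucket, or low on the outer wall in a fixed-angle rotor.
- Remove the medium first and then the sucrose, so that serum proteins don't wash over the pellet. Drain the tube upside down for a couple of minutes and wipe the upper walls, since leftover albumin can distort the lanes.
- Use the same small volume each time, around 50 to 100 µL. If it's only for blots, add 1x SDS sample buffer directly to the tube. For intact particles, leave PBS on the spot for 30 to 60 minutes on ice, then pipette gently without frothing.
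- Freeze single-use aliquots, at minus 80 °C if you want the particles intact.

Because your band is already strong, try loading a few twofold dilutions on the next gel. You may find that one prep covers all your blots, and you'll know which loading avoids saturation. If you're comparing release between conditions, run the matching cell lysates too, so you can account for differences in expression.

If you'd like to see where the material is, hold the drained tube over a blue-light transilluminator and look through the orange filter. Gag-GFP sometimes shows up as a tiny green spot, though seeing nothing is also normal at this scale.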